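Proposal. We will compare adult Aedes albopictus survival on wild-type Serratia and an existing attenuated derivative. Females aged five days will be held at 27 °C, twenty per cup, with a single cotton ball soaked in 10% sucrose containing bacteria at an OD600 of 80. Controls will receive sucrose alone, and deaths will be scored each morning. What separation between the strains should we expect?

Review. My concern is that the test material is mixed into everything these animals have to live on. An additive that disturbs feeding or drinking imposes a shortage, whose effects are easily taken for its own. Nematode workers face this with auxin, used to destroy tagged proteins: high doses from ethanol stocks thin the worms' bacterial food, for unknown reasons, so underfeeding can masquerade as a phenotype.

Here the scarce resource would be clean water, which only your controls receive. I would expect the correct ranking, but suspect that the curves will lie too close together, understating the attenuation. That direction comes from limited experience in Aedes aegypti, where survival on contaminated sugar alone reflects water restriction as well as infection. There, water is worth around three extra days with wild type and twelve with an attenuated mutant. Avoidance of the suspension is one untested explanation, and your species may differ.

Please add a second, well-separated feeder of sterile water to every cup and replace it daily. Keep the present design as a comparison for each strain and the control, using the same cohort. Verify gut infection under both arrangements, then subtract median survival without water from that with water for each treatment to see whether the gains differ.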